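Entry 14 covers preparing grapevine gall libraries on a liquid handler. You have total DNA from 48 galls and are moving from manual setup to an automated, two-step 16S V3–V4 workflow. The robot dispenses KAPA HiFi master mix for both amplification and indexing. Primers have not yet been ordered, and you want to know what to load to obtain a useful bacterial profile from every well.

Order a reverse primer whose 3′ base matches bacteria but mismatches chloroplast, with a phosphorothioate bond between its last two bases. Alternatively, run the first PCR with non-proofreading Taq. Standard primers yield mostly chloroplast reads. The mismatch can nearly eliminate these without blockers, but expect KAPA HiFi to remove it if unprotected, restoring chloroplast amplification.

Results vary between labs, including one unexplained exception, so sequence a few extracts with standard and modified primers first. Only after confirming suppression should you provisionally expect 30–90% bacterial reads, with the rest mostly mitochondrial.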